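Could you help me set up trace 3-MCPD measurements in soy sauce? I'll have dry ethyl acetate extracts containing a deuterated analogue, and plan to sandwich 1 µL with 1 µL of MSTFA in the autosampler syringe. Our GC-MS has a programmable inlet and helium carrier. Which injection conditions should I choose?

You're choosing how hard to drive a reaction, and beyond some point extra drive can cost product. Lysine hydrochloride, used to quench glutaraldehyde, forms coloured product more slowly in large excess, probably because of the accompanying salt.

Your excess would be heat. MSTFA boils near 130 °C and probably escapes a liner at the customary 200–250 °C before reacting fully, costing you sensitivity.

Start at 100 °C with 60 seconds splitless, to retain the reagent, and expect an apparent yield of about a third. Then try ramping from 60 to 250 °C at 2 °C/s with 120 seconds splitless, which can give about half. Experience differs between labs, so check against cooler and hotter fixed settings. Compare raw areas, because ratios to your deuterated analogue cancel the effect.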